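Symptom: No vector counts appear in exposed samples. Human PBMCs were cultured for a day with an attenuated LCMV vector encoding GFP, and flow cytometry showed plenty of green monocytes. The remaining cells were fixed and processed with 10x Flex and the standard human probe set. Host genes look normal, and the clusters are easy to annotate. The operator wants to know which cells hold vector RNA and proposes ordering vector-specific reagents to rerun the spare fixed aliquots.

Likely cause: The assay has no probes for the vector, so the proposed rerun is appropriate.

What to rule out: Custom reagents are usually unnecessary when cultures like these have been processed with the 10x 5′ kit. Its oligo-dT primer captures LCMV and Pichinde RNA even without poly(A) tails, and adding the vector's coding sequences to the reference reveals reads that were there all along. These libraries, however, were made with Flex. That assay sequences ligated probe pairs, and the human set targets neither LCMV nor GFP. Realignment has nothing to recover.

Remedy:

1. Design custom probe pairs against the NP and GFP transcripts, following the manufacturer's guidance.
2. Add them alongside the human probes when hybridizing the spare aliquots, and include a mock sample.
3. Add the new targets to the probe set file and reference before counting.
4. Check background in mock cells and in empty droplets from exposed samples, then set a threshold above it.
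5. Divide positive cells by total cells within each type, and compare the pattern with the flow cytometry.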